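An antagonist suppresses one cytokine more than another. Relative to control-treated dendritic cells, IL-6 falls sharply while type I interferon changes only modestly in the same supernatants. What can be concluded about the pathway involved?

You can conclude that IL-6 differs more between antagonist and control under these conditions, but that alone doesn't identify a receptor or signalling branch. Preferential inhibition of NF-κB over IRF signalling is possible, though I'd consider these explanations first:

- The control, if it is an oligonucleotide, may be raising IL-6. In mouse pDCs, the usual 15-mer control for IRS661 can do this while barely changing agonist-driven IFN-α. Compare yours with vehicle on both cytokines, with and without agonist, and switch to a validated scramble if it stimulates.
- The dose responses differ. Interferon may be near its ceiling, helped by IFNAR feedback, so partial blockade barely moves it. Titrate the antagonist against a submaximal stimulus and sample at about 6 and 20 hours.
- The cytokines come from different cells or receptors. In mixed cultures, pDCs may supply the interferon and conventional DCs much of the IL-6, while complex or transfected stimuli can also engage cGAS or RIG-I-like receptors. Use sorted cells and a selective agonist.
- The measurement is misleading. A saturated interferon assay hides inhibition, and death of IL-6 producers mimics it. Check dilutions and viability by subset.

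The quickest step is to reassay the existing supernatants at several dilutions. Then run the titration with both vehicle and a matched control, adding TNF as a second NF-κB-dependent readout and an unrelated agonist to expose nonspecific suppression.

If both cytokines fall at lower stimulus doses, incomplete blockade of one receptor is the simplest explanation. Interferon persisting in receptor knockout cells indicates another sensor. A claim of branch selectivity needs reduced p65 activation with preserved IRF activation in the same cell type.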